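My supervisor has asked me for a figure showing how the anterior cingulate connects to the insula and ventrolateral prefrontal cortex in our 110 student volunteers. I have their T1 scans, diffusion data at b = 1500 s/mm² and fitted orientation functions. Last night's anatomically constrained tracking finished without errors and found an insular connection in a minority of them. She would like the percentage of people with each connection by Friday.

I should not present that percentage as anatomy yet. Macaque tracing supports these connections, and in humans they must cross the cingulum, forceps minor and anterior thalamic radiation. If those bundles dominate the local orientations, many of my absences could be diverted streamlines.

Once I have confirmed that dominance, I need to let consistency count alongside strength. I will draw the deep frontal crossing on our template and stay clear of the gray–white boundary. With voxels and orientations aligned, I can sample a few hundred shared directions and get SD(v,d), the between-volunteer standard deviation for each voxel and direction. Back in each native space, amplitudes in that region become F(v,d) / SD(v,d). All tracking settings stay fixed for the rerun.

Deterministic streamlines will show me whether the route really turns back through the extreme capsule. Probabilistic densities should rise mainly at my two targets, and a uniform rise would make me suspect flattening.

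She will get both sets of percentages, with a note that this correction has no human ground truth and remains untested with multi-tissue deconvolution.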